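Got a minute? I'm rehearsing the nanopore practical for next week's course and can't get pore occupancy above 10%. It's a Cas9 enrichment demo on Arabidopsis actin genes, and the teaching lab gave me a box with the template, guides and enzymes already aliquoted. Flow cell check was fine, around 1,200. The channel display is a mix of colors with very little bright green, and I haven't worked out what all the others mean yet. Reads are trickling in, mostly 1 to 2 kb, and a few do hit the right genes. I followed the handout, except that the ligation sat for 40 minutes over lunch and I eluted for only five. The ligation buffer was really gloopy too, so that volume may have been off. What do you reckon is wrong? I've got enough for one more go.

Quite possibly nothing is wrong. Occupancy around 10% or below is common with Cas9 libraries, because most of the DNA deliberately gets no adapter. The 1 to 2 kb reads are the better clue, so ask what the template is and how far apart the guides cut. That length is fine for cDNA, amplicons or closely spaced cuts, but otherwise suggests fragmented genomic DNA.

Before using your last prep, map the reads. With genomic DNA, even 1% on target, starting at the guide sites, means enrichment worked. Also check the display legend. Mostly available pores means too little adapted library, lots of adapter usually suggests poor ligation or cleanup, and many unavailable pores suggests blocking. If adapter dominates and the template is amplified cDNA, its many 3' ends are probably carrying adapters through cleanup despite the phosphatase. In that case, cap them with terminal transferase and ddGTP, then bead-purify before dephosphorylating.

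Otherwise, if yield needs improving, my suspects are these, in order:

1. The ligation buffer was short or poorly mixed. Bring it to room temperature, mix by pipetting, dispense slowly and mix the reaction until uniform. The 40 minutes is unlikely to have hurt much.
2. The brief elution left long DNA on the beads. Give it 15 to 30 minutes, at 37°C for long fragments, and don't overdry the pellet. If you kept the beads, elute them again and Qubit the eluate to test this.
3. The template is scarce or degraded. Measure it and run a little on a gel. Genomic preps usually need 1 to 5 µg, mostly above 20 kb, so ask for fresh DNA if yours falls short.

If hardly any target reads start at the cuts, get fresh guides and Cas9 too. On the repeat, wash the final beads with the kit's fragment buffer, since ethanol damages the motor protein.

If the mapping looks good, save the remaining reagents for class. Leave today's run going as a backup dataset, and have the students judge success by the pileup at the actin genes in IGV, since the channel display may never look very green.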